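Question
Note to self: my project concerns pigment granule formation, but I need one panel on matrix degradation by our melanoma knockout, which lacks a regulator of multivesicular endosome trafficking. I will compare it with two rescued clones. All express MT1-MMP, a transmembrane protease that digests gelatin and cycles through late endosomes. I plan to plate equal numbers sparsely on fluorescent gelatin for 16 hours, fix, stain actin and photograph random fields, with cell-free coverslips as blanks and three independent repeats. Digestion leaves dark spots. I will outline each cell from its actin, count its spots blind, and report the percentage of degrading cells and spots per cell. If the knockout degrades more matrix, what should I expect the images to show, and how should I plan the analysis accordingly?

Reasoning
The planned score counts dark spots inside an actin outline. For that to track degradation, protease must reach the gelatin, remove it in separate patches, and do so beneath the place where a cell sits at fixation. Darkness must also mean missing gelatin.

The location requirement is the weakest. Multivesicular endosomes can fuse with the plasma membrane and release their internal vesicles as exosomes, and MT1-MMP is known to travel on such vesicles in active form. Being transmembrane therefore does not confine it to the cell. If the knockout diverts these endosomes towards secretion, extra digestion could appear on open gelatin while spots beneath cells stay constant or even fall. Outlining cells would discard the phenotype, and blinding and rescued clones would not recover it. This is a risk, since the direction of the trafficking change is unknown.

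Migration over 16 hours could also leave holes outside the outlines, although these should tend to form trails. Merging of spots could lower the count as digestion rises. Both problems favour measuring area across the field. Defects in the coating are a lesser concern, because the blanks show how often they occur.

Pigment deserves consideration because melanin absorbs light and this knockout may alter its amount or release. Granules could then mimic small holes. A matching brightfield image of each field would allow spots that coincide with pigment to be flagged.

If the knockout degrades more, a plausible picture is fine spots or diffuse thinning around and between cells, with or without more digestion beneath them. Confidence in that pattern is moderate, but confidence that the outline score could miss it is high, especially as sparse plating leaves most gelatin uncovered.

The primary measure should therefore be gelatin loss over the whole field, relative to identically imaged blanks, divided by cell number and compared across the three repeats. It should be split into loss beneath and outside cells, with pigment excluded using brightfield. Outside loss would count as degradation, without by itself proving exosome involvement.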